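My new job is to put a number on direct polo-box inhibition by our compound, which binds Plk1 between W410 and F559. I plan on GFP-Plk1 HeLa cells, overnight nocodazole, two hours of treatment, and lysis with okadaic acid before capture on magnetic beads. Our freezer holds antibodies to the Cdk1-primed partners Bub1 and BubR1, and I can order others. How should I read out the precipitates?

I would be subtracting drug from vehicle in a system where the target drives other things. If one of those feeds my signal, its change gets mislabelled. In dendrites, blocking N-type calcium channels also reduces coupled potassium channel activity, broadening the voltage spike so much that calcium entry rises.

My coupled component is Cdk1, which Plk1 helps switch on. Losing it would flatter the compound: halve recovery indirectly, and a true 50% block reads as 75%. Bub1 and BubR1 can suffer losses of about that size without competition, despite nocodazole and okadaic acid, probably for this reason.

I'll order an antibody that detects phosphorylated PBIP1, a self-primed partner, and compare its slow band per unit of bait with vehicle. If that band fades in the input, I'll shorten treatment. The indirect loss isn't seen consistently across labs, so I'll look for it with F559D bait, first verifying resistance and phosphopeptide binding. PBIP1 should hold steady on that bait even if BubR1 drops.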